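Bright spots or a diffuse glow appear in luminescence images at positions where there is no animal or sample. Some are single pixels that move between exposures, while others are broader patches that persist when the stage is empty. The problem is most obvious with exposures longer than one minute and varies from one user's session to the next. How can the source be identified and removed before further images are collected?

There are probably two sources. Single pixels that move between exposures are almost certainly cosmic rays or other background radiation hitting the sensor. Persistent patches that vary by session most likely come from contamination or phosphorescent material in the chamber. Both accumulate with exposure time.

For the single pixels, turn on cosmic ray correction, or take the median of three shorter exposures. Spots that stay in the same position are hot pixels, so let the camera reach its operating temperature and acquire a new dark background with matching exposure and binning.

To locate the patches, take a five-minute image of the empty chamber with high binning and an open filter, and overlay it on the photograph. Repeat after 15 minutes without opening the door, then again with the room lights off and the mat, nose cones and dividers removed. If the glow disappears, replace these one at a time.

A patch that follows an object or wipes away suggests residue, such as urine, bedding or spilled luciferase samples. Clean with a manufacturer-approved detergent followed by 70% ethanol, avoiding the optics, and replace the mat. Glow that fades in darkness and returns after light exposure is phosphorescence, commonly from tape, paper, white plates or cleaning residue. Remove the item, or let it sit in the dark for 10 to 15 minutes before imaging. Glow that responds to room lighting indicates a leak, so check the door seal and tubing ports.

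If a patch remains in a clean, stripped chamber, change the stage height. A pattern fixed to the same pixels points to the camera or its background correction. It can be an afterimage from a saturated exposure, which should fade, but otherwise send the blank images and camera temperature to the service engineer.

Resume once a blank at your longest exposure is clean. Asking each user to save a blank before and after their session makes any recurrence easy to trace.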